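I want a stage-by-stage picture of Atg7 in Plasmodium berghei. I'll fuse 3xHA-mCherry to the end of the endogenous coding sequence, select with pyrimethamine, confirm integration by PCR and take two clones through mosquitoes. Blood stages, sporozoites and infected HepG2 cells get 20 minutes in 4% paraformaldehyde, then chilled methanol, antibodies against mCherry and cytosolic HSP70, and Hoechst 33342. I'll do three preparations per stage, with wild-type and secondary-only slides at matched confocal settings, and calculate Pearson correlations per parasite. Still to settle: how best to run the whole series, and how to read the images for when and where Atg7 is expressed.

If this series gave a wrong map despite clean controls, the likeliest source would be the fusion itself, because wild-type and secondary-only slides establish only that the signal comes from the tag.

A tag of roughly 30 kDa could hinder Atg7, whose C-terminal region engages Atg8. However, the fusion is the haploid parasite's only copy, and the Atg8 conjugation pathway is needed for apicoplast maintenance. Serious loss of function should therefore show up as difficulty recovering clones or poor development. If both clones grow, transmit and form liver stages normally, a defect large enough to distort the map is unlikely.

Cleavage could also release mCherry, which would look cytosolic regardless of where Atg7 was. There is no particular reason to expect extensive cleavage, and a blood-stage immunoblot for HA and mCherry would readily confirm a predominantly full-length product.

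The plan can proceed as designed. Process tagged and wild-type parasites together, covering rings, trophozoites, schizonts, gametocytes, salivary gland sporozoites and liver stages at about 24, 48 and 60 hours. Record growth, sporozoite yield and liver-stage size along the way. Keep fixation constant, collect unsaturated z-stacks with sequential channels, and use HSP70 to outline each parasite. Score expression as background-subtracted signal above stage-matched wild type, calling negative stages undetected.

Calculate Pearson correlations within the parasite outline, since surrounding empty pixels inflate them. Diffuse signal that follows HSP70 supports a mainly cytosolic location, which is the likeliest result for this soluble enzyme, while reproducible puncta would need an organelle marker for identification. Large liver stages will give the clearest localisation, because rings and sporozoites are small enough for optical blur to increase overlap. Patterns shared by both clones can reasonably be reported as when and where Atg7 is expressed.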